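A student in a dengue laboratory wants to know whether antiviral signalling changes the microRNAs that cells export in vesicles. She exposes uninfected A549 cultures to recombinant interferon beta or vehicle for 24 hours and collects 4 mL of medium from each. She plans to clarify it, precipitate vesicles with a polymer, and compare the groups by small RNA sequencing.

**1. Where do the reads in such an experiment come from?**

Cells release vesicles and other RNA carriers, and the polymer collects them with little selectivity. In flavivirus-infected cultures it also collects virions, so viral genomes and possibly virion-associated host RNA enter only the infected libraries.

**2. Should she heat her medium with RNase first?**

No. That treatment is useful when scarce medium contains flavivirus particles. With RNase A already present, an hour at 56°C opens the virions for digestion while hardier vesicles shelter their contents, and a spin then precedes precipitation. Her cultures are uninfected and received only a purified protein or vehicle, so there are no virions to remove. Heating would risk losing cargo unnecessarily.

**3. How should she proceed and interpret the result?**

She should clarify, precipitate, extract and sequence as planned, handling replicate cultures from both groups identically. Reproducible differences can be read as responses to interferon. She should describe the material as a mixed vesicle preparation, because precipitation does not yield pure exosomes.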